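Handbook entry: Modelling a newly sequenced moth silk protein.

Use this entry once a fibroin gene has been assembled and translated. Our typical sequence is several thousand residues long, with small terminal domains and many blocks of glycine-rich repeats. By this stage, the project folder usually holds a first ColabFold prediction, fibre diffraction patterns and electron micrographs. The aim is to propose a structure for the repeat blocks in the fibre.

The first prediction is built from an MMseqs2 alignment, which can leave repeats nearly empty and so make them appear as coil.

1. Prepare fragments shorter than about 1,000 residues without splitting domains. Leave repeats unmasked, since masking discards the information you need.
2. Search UniRef90, small BFD and MGnify with Jackhmmer and combine the hits. This is the decisive step, because it can retrieve hundreds of times as many sequences.
3. Require 50% query coverage and 20% identity initially. These values are not optimised, so reduce coverage if terminal-domain homologues vanish.
4. Compare non-gap counts per position between the searches, because totals hide uncovered regions. Expect little benefit if the default was already deep.
5. Produce five models with eight ensemble passes to resample the alignment, then apply Amber relaxation.
6. Compare models, reruns and other repeat blocks. Retain a recurring topology even around pLDDT 50, but distrust its atomic detail.
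7. Record each domain's depth and pLDDT under both searches, so readers can see any dependence on the alignment.
8. Check simulated diffraction and model width against your measurements, because this procedure has little validation and can yield false solenoids.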